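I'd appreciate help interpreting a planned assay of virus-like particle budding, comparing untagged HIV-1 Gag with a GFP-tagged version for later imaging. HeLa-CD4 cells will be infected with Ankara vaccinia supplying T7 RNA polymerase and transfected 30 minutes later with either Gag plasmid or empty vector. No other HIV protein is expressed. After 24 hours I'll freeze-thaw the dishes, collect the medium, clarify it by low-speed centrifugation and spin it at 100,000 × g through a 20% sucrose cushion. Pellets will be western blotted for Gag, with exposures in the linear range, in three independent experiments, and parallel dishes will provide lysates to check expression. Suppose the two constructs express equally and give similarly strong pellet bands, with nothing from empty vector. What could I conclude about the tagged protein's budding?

A pellet band indicates budding only if the Gag left intact cells, and you are freeze-thawing the dishes before collecting the medium. That ruptures the cells and releases intracellular Gag, which will be abundant with T7-driven expression. Gag oligomers, aggregates and Gag on membrane fragments can survive a low-speed spin and pellet through 20% sucrose. This material could easily rival or exceed the released particles.

A tagged protein that could not bud might therefore give as strong a band as untagged Gag, particularly when expression is equal. The empty vector cannot expose this because it contains no Gag.

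Instead, collect medium from unfrozen cells, clarify and filter it, and then pellet it. Include a non-myristoylated G2A Gag control and blot for a cellular protein, since vaccinia itself can cause leakage. Protease protection with and without detergent would check that the Gag is enveloped.

From the present design, you could conclude that both constructs yield similar amounts of pelletable Gag, but not that the tagged protein buds normally, or at all.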